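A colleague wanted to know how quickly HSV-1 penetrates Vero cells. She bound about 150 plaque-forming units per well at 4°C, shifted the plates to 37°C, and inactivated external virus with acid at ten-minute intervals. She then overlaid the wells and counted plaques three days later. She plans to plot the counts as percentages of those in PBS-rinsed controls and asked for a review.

Cold binding falls short when pooled samples must represent one stage of gene expression, because cells start expressing at scattered times even after entering together. That is when 39°C and an MOI near 20 help. Here, however, the readout is plaque number after three days. It records whether each virion was protected when the acid arrived, and a later difference in expression onset will not change the count. Her temperature and dose are appropriate. She should plot the percentages as planned and read off the time of half-maximal penetration.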